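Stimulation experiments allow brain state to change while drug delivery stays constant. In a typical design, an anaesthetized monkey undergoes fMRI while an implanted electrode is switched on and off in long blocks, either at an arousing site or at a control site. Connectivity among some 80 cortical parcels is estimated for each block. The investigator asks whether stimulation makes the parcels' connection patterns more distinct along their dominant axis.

The relevant quantity, the first gradient's maximum minus minimum, depends on how the affinity matrix is built. At this resolution, conventional settings (normalized angle, 10% of connections retained) may overlook expansion. Prespecify a cosine kernel with 10% retained, and repeat the embedding using normalized angle with 10%, 50% and 90%. Alpha has minor effects and may remain 0.5. Contrast blocks only within a configuration, and tabulate all configurations. Because these recommendations have had little validation, verify that expansion appears consistently for the arousing site and is absent for the control.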